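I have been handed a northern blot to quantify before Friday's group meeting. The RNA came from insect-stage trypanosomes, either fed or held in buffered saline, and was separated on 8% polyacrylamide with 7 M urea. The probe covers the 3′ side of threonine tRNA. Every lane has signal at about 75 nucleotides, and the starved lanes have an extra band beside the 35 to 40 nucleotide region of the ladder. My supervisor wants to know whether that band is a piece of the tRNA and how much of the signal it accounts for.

This organism, tRNA and gel make me pause, because the form lacking its CCA tail runs slightly above the intact form under these conditions. If I had to name two neighbouring bands near 75 nucleotides, I would need to test their 3′ ends.

But my band is at roughly 37 nucleotides. That reversal involves a length difference of about 4% and a small displacement on the gel. It cannot carry a nearly complete tRNA down to half its size. I can go by the ladder and call this a fragment, and the probe's position makes it a 3′ half. No ligation assay is needed for that.

I will use an unsaturated exposure, draw one box around the fragment and another around the whole tRNA-sized region, and subtract local background from each. Then I will calculate fragment divided by fragment plus tRNA-sized signal for every lane, and compare fed with starved. I will label the result as a share of probe signal, since short and long RNAs may not bind the membrane equally well.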